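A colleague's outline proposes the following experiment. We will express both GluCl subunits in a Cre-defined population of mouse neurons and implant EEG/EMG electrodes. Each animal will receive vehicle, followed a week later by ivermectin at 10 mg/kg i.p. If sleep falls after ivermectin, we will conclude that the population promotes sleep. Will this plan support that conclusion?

It will not as written. That dose increases waking and cuts NREM and REM sleep in male DAT-Cre mice lacking functional GluCl, so your predicted result could appear without any silencing. Check that risk in your line. Start at 5 mg/kg, which works for their midbrain dopamine neurons without detectably altering control sleep over 48 hours. Add β-only mice, give them identical injections, and record them throughout your analysis window. Subtract their drug-minus-vehicle change from that of the two-subunit mice, and rest your conclusion on the group × treatment interaction.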